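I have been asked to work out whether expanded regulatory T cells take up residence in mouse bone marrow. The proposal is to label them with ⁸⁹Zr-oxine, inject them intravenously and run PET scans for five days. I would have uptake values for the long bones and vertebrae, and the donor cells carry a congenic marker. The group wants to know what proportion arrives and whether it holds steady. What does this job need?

I can't equate a bright skeleton with resident cells. With mesenchymal stem cells in mice, ⁸⁹Zr escapes and accumulates in bone, and deferoxamine clears nearly all of that false signal by about three days. My T cells carry the same label, so I should plan for chelation, but a different cell type calls for a pilot before I adopt it.

First I'll keep labeled T cells in culture for five days, with and without deferoxamine, following viability and how much activity sits in cells versus medium. Then I'll image a few mice each way. The treated ones will get 50 mg/kg intramuscularly, half an hour before transfer and three times every day thereafter. At necropsy I'll count marrow and emptied bone separately, and enumerate donor cells by flow cytometry.

If the drug leaves viability and retention intact and brings the images closer to the cell counts, I'll use it throughout the main study, with an unchelated comparison group. If it harms or strips the cells, I'll try less exposure. If the images still disagree with the counts, I'll take marrow numbers from flow cytometry.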